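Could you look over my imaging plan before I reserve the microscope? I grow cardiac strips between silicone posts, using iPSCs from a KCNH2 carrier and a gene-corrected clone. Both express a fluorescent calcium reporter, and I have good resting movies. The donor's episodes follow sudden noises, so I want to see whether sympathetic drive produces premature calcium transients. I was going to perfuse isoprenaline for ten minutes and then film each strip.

Perfusing isoprenaline is customary, but it bypasses sympathetic neurons, which this variant may render hyperactive. Your strips could look deceptively regular.

Instead, attach donor-derived sympathetic organoids to strips of both genotypes, keeping fully corrected pairs as controls, and allow six weeks. Film a baseline, add 100 nM atropine, and keep filming as 30 µM nicotine activates the neurons. Measure interval variability and premature transients within the first 30 seconds. Nerve-triggered events may persist despite propranolol.

Evidence is limited to engineered variants in rings, so verify coupling through nicotine-induced acceleration in your controls.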